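## A porphyrin on the crown reverses the methyl shift

In ammonium/N-methyltriazolium rotaxanes whose dibenzo crown ether carries an amide-linked zinc tetraphenylporphyrin, the triazolium N–CH₃ proton signal moves downfield on deprotonation. The change can be about 0.6 ppm. In ordinary shuttles, this signal moves upfield when the ring reaches the triazolium, so borrowing that rule makes a working switch look faulty.

## Locate the ring from three other signals

Use the signals that mainly reflect charge and hydrogen bonding to the crown. On deprotonation, expect these changes in dichloromethane:

- The triazolium C–H moves about 1.5 ppm downfield.
- Its adjacent CH₂ moves about 0.7 ppm downfield.
- The CH₂ groups flanking the ammonium move about 1.2 ppm upfield.

These signals behave normally with the porphyrin present, although this assignment has not been compared with an independent measurement of ring position.

## Check the methyl in a new shuttle

If your crown carries a different porphyrin or another large aromatic group, record spectra before base, after base and after reprotonation. If the three signals show reversible shuttling, accept that switching worked, even if base moves the methyl downfield. If it moves upfield, the usual rule applies. If the three disagree or do not roughly return, reversible switching remains unconfirmed. This check detects the reversal without identifying its cause.

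## A downfield methyl does not prove folding

The reversal disappears without the porphyrin substituent. One possible explanation, resting mainly on calculations, is that the protonated rotaxane folds, letting the porphyrin shield the vacant triazolium until shuttling breaks the contact. Alternatively, the arriving crown may bring the porphyrin edge or its linker close enough to deshield the methyl.

If your design needs the porphyrin far from the vacant triazolium, compare the protonated rotaxane with a protonated porphyrin-free analogue, matching solvent and counterion. A methyl that stays well upfield of the control on dilution supports folding, so distrust distances from an extended drawing. Matching shifts do not exclude folding.

## Which direction to predict

The reversal is established for one zinc porphyrin crown, across different spacer lengths and stoppers. The main switching shifts are similar in dichloromethane and THF. With other tethers, metals, rigid threads or strongly polar solvents, run the check before trusting either direction.

For an undecorated dibenzo crown, keep the upfield prediction. For this porphyrin crown, predict a downfield methyl and read ring position from the other three signals.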